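Fibroblasts reportedly put more carbon-13 galactose into their lipids with 25 mM glucose present than with glucose reduced, despite the risk of diluting the tracer. Glucose probably supplies energy and parts for the synthesis. Providing the ingredient of interest does not guarantee that a pathway has everything else it needs.

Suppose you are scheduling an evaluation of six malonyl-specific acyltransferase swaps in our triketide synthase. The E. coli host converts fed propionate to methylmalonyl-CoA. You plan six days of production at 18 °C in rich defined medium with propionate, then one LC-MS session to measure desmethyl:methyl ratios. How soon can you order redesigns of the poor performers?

This timetable also assumes that one feed covers every need, although a neglected input can make working parts look defective. Propionate corresponds to the galactose, and malonyl-CoA to the restricted glucose. The host keeps malonyl-CoA so low that good swaps can make mostly methyl product, prompting needless redesigns.

Order nothing until you have tested with malonate import, activation and feeding, which together can raise the ratio over a hundredfold. Changing the medium alone achieves little here, so allow time for strain construction.

1. Integrate the importer gene matC and ligase gene matB under lacUV5.
2. At OD600 0.6, cool to 18 °C and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized malonate.
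3. Include controls lacking matBC, malonate or both.
4. Measure both titres after six days, and choose redesigns from the supplemented results.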